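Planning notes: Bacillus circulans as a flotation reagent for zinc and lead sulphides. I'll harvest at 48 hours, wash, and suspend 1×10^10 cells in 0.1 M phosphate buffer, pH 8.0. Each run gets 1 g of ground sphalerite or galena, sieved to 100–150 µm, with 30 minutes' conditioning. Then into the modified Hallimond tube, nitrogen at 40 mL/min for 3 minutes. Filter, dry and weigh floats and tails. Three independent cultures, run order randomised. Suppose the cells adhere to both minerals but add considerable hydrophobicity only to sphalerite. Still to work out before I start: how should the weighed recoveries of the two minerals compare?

My gram of mineral first meets the buffer, where very little will dissolve in 30 minutes at pH 8. Could phosphate change its surface enough to mimic a bacterial effect? Oxidised sites can form lead or zinc phosphates, but these are hydrophilic and should, if anything, depress flotation, particularly of galena. Salt also limits bubble coalescence, but for both minerals. To reverse the ranking, the buffer would have to float galena better than considerably hydrophobic sphalerite, which is unlikely.

In the tube, grains could reach the float without attaching to bubbles. At 100–150 µm, though, both minerals settle quickly, so gentle gas flow should carry over little. Galena's greater density also favours its staying behind.

On the filter, cells and buffer salts get weighed as mineral. The cells amount to roughly 3–10 mg dry, about 1% of the feed at most. Retained buffer adds roughly 15 mg per millilitre, which a water rinse removes. Summing floats and tails will reveal grains left on the glass.

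I expect clearly higher weighed recovery for sphalerite, with galena mostly in the tails. A buffer-only run for each mineral will show how much of that recovery the cells added.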